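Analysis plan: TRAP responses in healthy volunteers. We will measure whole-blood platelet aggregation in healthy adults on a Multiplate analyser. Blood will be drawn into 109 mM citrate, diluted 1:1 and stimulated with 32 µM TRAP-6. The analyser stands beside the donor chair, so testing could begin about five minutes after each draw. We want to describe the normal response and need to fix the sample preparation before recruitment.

Most people would reach for calcium-supplemented saline and test at once, since citrate chelates calcium. From 30 minutes onward, that diluent does give about 20 units more aggregation than plain saline. At five minutes, however, it gives about 20 units less. The early TRAP response with calcium is about 30% below its 30-minute value, while the response with saline has already reached its later level.

1. We will record draw and test times for every sample.
2. We will test at 30 to 120 minutes, diluting 1:1 with 154 mM NaCl containing 3 mM CaCl₂. We will avoid the interval between five and 30 minutes, where the behaviour is unknown.
3. If a session requires testing at five minutes, we will use plain 154 mM NaCl and analyse those results against their own reference range.
4. If we can change tubes before recruitment, we will use hirudin with plain saline, which gives the highest responses and dips only about 10% early. We will never pool hirudin and citrate values. Platelets will be counted in EDTA, because they clump roughly ten times more in hirudin.
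5. Beforehand, we will split one citrate tube from each of five or six donors and run TRAP with both diluents, equally warmed, at five and 30 minutes, swapping channels between donors. If calcium gives more at both times, we will keep it throughout. If saline gives more only early, steps 2 and 3 stand.

Why does calcium lower the early response? The cause is not known. Activation during the draw might briefly blunt platelets, but that guess does not explain the calcium effect. Diluent temperature or loading order might also contribute, which is why step 5 is included.

With our citrate tubes, the primary measurement will use calcium diluent at 30 to 120 minutes.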